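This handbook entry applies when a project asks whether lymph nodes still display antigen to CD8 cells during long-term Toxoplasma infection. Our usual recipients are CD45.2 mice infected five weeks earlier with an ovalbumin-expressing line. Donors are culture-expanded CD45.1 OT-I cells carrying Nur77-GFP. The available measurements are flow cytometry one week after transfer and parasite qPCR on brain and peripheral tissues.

Base the conclusion on proliferation. Under these conditions, GFP may be indistinguishable with and without antigen despite a severalfold difference in division.

1. Include time-matched recipients infected with the parental line, because uninfected animals cannot reveal bystander proliferation. Distant nodes are no substitute, since they may respond fully despite a low qPCR signal.
2. Apply CellTrace Violet after expansion, immediately before intravenous injection, so that dye loss reflects division in the recipient.
3. Harvest brain, draining nodes and non-draining nodes separately on day seven. Antigen-dependent accumulation of dye-negative donors in brain provides a check.
4. Gate on CD45.1, because heavily divided donors otherwise resemble host cells. Use unlabelled host CD8 cells to define complete dilution.
5. Express fully diluted donors as a percentage of recovered donors. For each node type, subtract the parental mean from the ovalbumin mean to remove background division.
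6. Require a reproducibly positive difference, blocking by experiment to allow for variation between runs. This establishes antigen dependence, although cells may have divided elsewhere.
7. Use GFP only after it distinguishes the two infections, as little is known about how widely it fails.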